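Retest flat benzodiazepine curves with flumazenil

Some benzodiazepines with a 4′ (para) halogen on the phenyl ring have little or no effect on GABA currents alone, yet inhibit them when flumazenil is present. In patch-clamped cells expressing human α1β2γ2 GABAA receptors, the current falls roughly 25–40% below the GABA-plus-flumazenil baseline. Calling a compound inactive from its standard concentration-response curve misses this activity.

The inhibition likely arises outside the classical benzodiazepine site. One unproven possibility is that potentiation at the benzodiazepine site normally cancels it. A less likely alternative is that flumazenil helps create the drop, by sensitising the receptor to inhibition or by slightly raising a baseline that the compound then lowers.

By default, run apparently inactive compounds from 0.96 to 3000 nM with and without 3000 nM flumazenil, in at least four independent experiments. Look for currents below the GABA-plus-flumazenil baseline. This costs one extra curve per compound and does not identify the mechanism or site. Pre-apply each concentration without GABA, since benzodiazepines need time to act fully. A workable setup uses GABA near EC10 (2 µM in this system) and includes flumazenil in both the pre-application and the main application. Confirm that flumazenil blocks diazepam, and normalise each arm to matched vehicle runs.

If the current falls, record GABA alone, then with 3000 nM flumazenil, then with flumazenil plus 3000 nM compound in the same cells. Correct for rundown with time-matched wells given flumazenil without compound. If the compound takes the current clearly below both earlier readings, the drop is more than a reversal of flumazenil's own effect. If it only undoes a rise caused by flumazenil, repeat with an antagonist that leaves the baseline unchanged.

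On the diazepam scaffold, a 4′ chlorine or fluorine removes net potentiation and confers inhibition, but it does not always give a flat curve. Both 4′-chlorodiazepam and 4′-fluorodiazepam inhibit with or without flumazenil. Tofisopam, which has a different ring system and no halogen, stays flat either way. Potentiators with bell-shaped curves show no inhibition with flumazenil, at least near their EC50 and EC80. Inhibition that shows only with flumazenil occurs in at least one diazepam analogue and one triazolobenzodiazepine. It is unproven in other receptor subtypes and in neurons, so run both arms there too.

Report a confirmed drop as inhibition in the presence of flumazenil. If both curves are flat, report no detectable modulation under those conditions.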